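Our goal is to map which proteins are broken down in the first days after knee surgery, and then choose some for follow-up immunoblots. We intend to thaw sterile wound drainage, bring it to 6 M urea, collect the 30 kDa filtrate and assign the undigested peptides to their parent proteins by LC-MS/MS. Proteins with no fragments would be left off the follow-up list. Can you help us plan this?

Your map depends first on the extraction. Urea-only filtrates of acute wound fluid yield fewer peptides and fewer parent proteins than filtrates prepared with RapiGest, so you would exclude proteins whose fragments you could have detected.

For each sample, incubate 100 µL with 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, plus RapiGest to 0.05% overall, for 30 minutes at room temperature. Centrifuge in a rinsed 30 kDa regenerated cellulose device (14,000 g, 30 minutes), follow with 100 µL of extraction buffer, and pool. Check a silver-stained Tricine gel, then acidify and desalt a separate portion for the instrument. Any sparse urea-only preparation should be remade this way.

Run replicates before marking a protein as having no fragments. Because you want to infer breakdown in the wound, also prepare aliquots pretreated with broad protease inhibitors, as some additional fragments could be generated at the bench. Build the map from the RapiGest extracts, and blot for the proteins whose fragments remain when inhibitors are present.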